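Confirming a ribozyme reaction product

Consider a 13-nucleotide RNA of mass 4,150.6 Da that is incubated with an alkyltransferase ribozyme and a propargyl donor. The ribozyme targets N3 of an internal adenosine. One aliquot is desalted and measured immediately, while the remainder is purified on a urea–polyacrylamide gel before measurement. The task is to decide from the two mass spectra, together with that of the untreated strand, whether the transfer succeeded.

The mass of an N3-alkylated RNA depends on how it was handled. Fresh propargyl adduct carries an extra 38.02 Da. Water then opens the activated ring, giving a formamide at +56.03 Da, and deformylation yields an aminoimidazole at +28.03 Da. After gel purification, expect essentially only this last form, whereas methyl or allyl adducts would convert partly.

Accordingly, look for 4,188.6 Da in the immediate aliquot and 4,178.6 Da in the purified sample. Insisting on the original adduct, or on the formamide at 4,206.6 Da, would turn a successful transfer into an apparent failure.

Verify the surviving alkyne with a copper-catalysed biotin azide reaction and a gel shift. For further support, digest to nucleosides and extract the positive ions at m/z 296.13, 324.13 and 306.12, expecting the first. Absorbance at 260 nm is a poor guide, since the product seems to absorb weakly and guanosine can mask it.

The mechanism is inferred and its timing uncertain, so check all three masses whenever the workup changes.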